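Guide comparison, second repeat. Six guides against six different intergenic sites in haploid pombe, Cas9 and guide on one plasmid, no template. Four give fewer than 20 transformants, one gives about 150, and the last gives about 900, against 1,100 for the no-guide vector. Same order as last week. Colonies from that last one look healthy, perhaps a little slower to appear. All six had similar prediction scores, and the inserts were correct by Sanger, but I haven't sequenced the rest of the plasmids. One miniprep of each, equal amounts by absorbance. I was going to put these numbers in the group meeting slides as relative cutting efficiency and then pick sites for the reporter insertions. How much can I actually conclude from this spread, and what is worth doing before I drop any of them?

You can conclude that five plasmid preps reduce colony recovery and one barely does, so label the slide "transformants relative to no-guide vector" and show both repeats. The counts combine cutting, repair and DNA quality, and reusing the same minipreps repeats any prep artifact. The four lowest probably cut well, but can't be ranked.

The 900 is most likely a weak guide or a plasmid with damaged Cas9. Next comes a mismatch between your strain and the reference target. It could also cut well but be repaired easily, from nearby repeats or because it lies near a chromosome end. There, cells can lose the dispensable tip and gain a new end by recombination at a repeat many kilobases inward, even if the target is in unique sequence. Slightly slower colonies would fit easy repair, but are thin evidence.

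Before dropping any, sequence the whole plasmids, check them on a gel and repeat with fresh preps quantified by dye. For the outlier, check for repeats and whether any essential gene lies between it and the telomere, then sequence the target in the parent and about eight colonies. Mutations confined to the colonies show cutting, whereas intact sites leave both poor cutting and accurate repair possible. If the target won't amplify from colonies but a control locus does, test for tip loss by PCR distal to it and over tens of kilobases inward.

The most useful test is to transform each plasmid with and without a donor that destroys its target, then screen 8 to 12 colonies by junction PCR. More colonies with donor, mostly edited, indicate a useful guide, while few either way suggest a bad prep, off-target cutting or a harmful insertion. Choose sites on correct insertion rate, starting with the four strong killers.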